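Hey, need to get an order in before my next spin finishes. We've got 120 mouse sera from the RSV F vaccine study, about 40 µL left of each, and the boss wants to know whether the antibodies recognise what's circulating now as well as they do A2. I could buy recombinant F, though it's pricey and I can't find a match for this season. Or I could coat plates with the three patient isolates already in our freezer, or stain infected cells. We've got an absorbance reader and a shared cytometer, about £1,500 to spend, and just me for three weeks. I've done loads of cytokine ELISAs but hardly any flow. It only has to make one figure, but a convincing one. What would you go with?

I'd stain infected cells, but read them as a cell-based ELISA on your absorbance reader. It uses your isolates and your existing skills, with no virus purification. Order anti-mouse IgG HRP, TMB, 96-well tissue culture plates, and a conserved-site anti-F antibody such as research-grade palivizumab with its matching secondary. That should fit comfortably within budget.

Use week one to grow and titre the isolates alongside A2, and subtype them if you haven't, since an RSV B would change the interpretation. Pilot with pooled sera in week two and run everything in week three. Start the cultures today, as slow isolates are your main scheduling risk.

Infect HEp-2 or Vero cells at an MOI of around 0.1 for 48 hours, adjusting to get widespread infection with intact monolayers. Fix with 4% paraformaldehyde for 15 minutes, then block and proceed as usual, washing gently. Try six fourfold dilutions from 1:100, making one deep-well series per mouse to share across all four viruses and uninfected cells. That takes under 10 µL of each serum and roughly 45 plates in single wells with controls. Include a pooled immune standard and control mouse serum throughout.

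The control that makes it convincing is the anti-F antibody on every plate. Use it to match F levels between viruses, or a poorly growing isolate will look like antibody escape. Plot each mouse's titre against each virus, with the geometric mean fold change from A2 and its confidence interval.

Fixation can alter prefusion F, so describe the result as F binding. If the claim is specifically about prefusion antibodies, flow on unfixed infected cells is better, on a subset and with someone experienced helping. Coating with isolates is the fallback if monolayers won't hold, though background is higher. For that, try one to two hours in PBS at 20°C and use the plates immediately. The usual overnight coat at 4°C may cost some isolates prefusion F and mimic escape, so check with a prefusion-specific antibody such as AM22, as palivizumab won't show the loss. I'd skip the unmatched recombinant F.

Keep the leftover serum, because if your boss really means protection, neutralisation on about 20 representative sera is the panel to add.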